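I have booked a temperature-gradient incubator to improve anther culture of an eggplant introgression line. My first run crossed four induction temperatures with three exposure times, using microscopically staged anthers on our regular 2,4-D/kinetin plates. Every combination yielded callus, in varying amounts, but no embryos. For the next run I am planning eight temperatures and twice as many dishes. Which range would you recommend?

Spend this run on the medium. All twelve treatments shared a recipe on which some genotypes make only callus, so finer temperature steps may change nothing. Fix induction at 35 °C for eight dark days, followed by 25 °C with light. Compare your plates with auxin-free, half-strength MS containing vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, using three replicates of 15 anthers each. Tally embryos apart from callus. Direct embryos may emerge within a month, though evidence across genotypes is thin. Refine temperature once a medium gives embryos.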